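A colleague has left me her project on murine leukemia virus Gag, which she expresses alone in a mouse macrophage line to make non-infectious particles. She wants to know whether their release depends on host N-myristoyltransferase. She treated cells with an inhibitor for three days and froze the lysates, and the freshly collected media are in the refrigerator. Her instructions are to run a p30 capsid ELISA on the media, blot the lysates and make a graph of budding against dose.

What catches my attention is that the drug removes Gag's membrane anchor, while the ELISA recognizes capsid protein with or without a membrane around it. Gag that fails to assemble may still leave the cell. With HIV-1 Gag in macrophage-like cells, inhibiting myristoylation can raise supernatant p24 about threefold even as particles become undetectable, apparently through soluble release. Her graph could therefore show more budding where there is less.

That figure rests on one engineered line, and I cannot assume that mouse virus Gag will rise too. I will find out by measuring the particles separately.

1. I will use parallel cultures to identify doses that reduce clickable myristate incorporation without reducing viability, since dying cells spill Gag.
2. I will clear each medium at 3,000 g for 10 minutes and save an aliquot for the ELISA, labeled "total supernatant p30".
3. I will spin equal volumes of the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C, then blot equal proportions of the pellets for Gag. This is the measurement that answers her question.
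4. I will blot the lysates and express total, pelleted and cellular Gag as treated divided by matched vehicle.

A lower pellet signal with steady cellular Gag means reduced particle release, whichever way the ELISA moves. If the total rises as well, that points to blocked assembly with soluble release, which I can confirm by assaying the layer above the cushion. Dividing the ELISA value by lysate Gag would not help, because the numerator would still include soluble protein.

If a treated pellet is empty, I will spike treated medium with vehicle medium and check that the band returns. I will also add 1% NP-40 to some vehicle medium before spinning, to test whether pelleting depends on membranes.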